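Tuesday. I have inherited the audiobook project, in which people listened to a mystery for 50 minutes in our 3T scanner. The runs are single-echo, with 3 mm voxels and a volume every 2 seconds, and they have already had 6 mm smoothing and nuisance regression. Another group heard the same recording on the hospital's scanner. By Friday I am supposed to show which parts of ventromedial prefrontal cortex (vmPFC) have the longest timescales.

I should adjust the map for temporal signal-to-noise ratio (tSNR) and show only what recurs in the hospital data. My instinct says that dropout adds white noise and makes long timescales conservative. But in smoothed data, the worst vmPFC voxels can look slowest, with tSNR tracking perhaps half the map's variance. Possibly smoothing removes fast thermal noise and leaves breathing, movement and drift, though that is untested. I cannot count on nuisance regression to have fixed it.

So I need the original means, which I will divide by each voxel's temporal standard deviation. Then I will fit a·exp(−bt) + c to autocorrelations out to roughly 100 seconds and take ln[a/(0.1 − c)]/b as the decay time, flagging c ≥ 0.1.

Not every lab finds this relationship, so my first figure will be decay against tSNR. Next I will regress out tSNR for each scanner separately and correlate the residual maps. Agreement would mean reproducible structure, although shared anatomy could reproduce artifacts too. I will also see whether vmPFC outlasts auditory cortex at matched tSNR.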